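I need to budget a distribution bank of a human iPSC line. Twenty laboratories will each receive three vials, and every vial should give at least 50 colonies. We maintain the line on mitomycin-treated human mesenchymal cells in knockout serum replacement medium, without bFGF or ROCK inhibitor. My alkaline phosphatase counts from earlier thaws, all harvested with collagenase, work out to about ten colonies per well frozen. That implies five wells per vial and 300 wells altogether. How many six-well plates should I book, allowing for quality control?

Settle the harvest before booking plates, because your estimate depends on the yield of collagenase clumps. On these feeders without bFGF, freezing Accutase single cells tends to return more colonies, even with no ROCK inhibitor. The likely reason is that a well provides so many more cells than clumps that numbers outweigh poor individual survival. Support for this is limited, so measure your own yield instead of assuming a multiplier.

1. Choose matched wells that have gone several passages without bFGF. Harvest half with collagenase as before.
2. Rinse the others with PBS and add 1 ml of Accutase each. Keep them at 37°C until the colonies disperse easily. Nine minutes is an unoptimized first guess.
3. Pipette gently into single cells, dilute with about 4 ml of medium, strain and count. Spin for five minutes at about 200 × g.
4. Freeze both sets at one well per vial with your DMSO procedure.
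5. Thaw a known fraction of each vial into each of three wells of fresh mesenchymal feeders. One twelfth is reasonable for single cells, while clumps may need more. Add no bFGF at any point, as it reduces recovery.
6. At about day 12, count alkaline phosphatase-positive colonies that look undifferentiated. Calculate Y, the yield per harvested well, as the mean count divided by the fraction seeded per recovery well.
7. Using the better harvest, take 50/Y and round up to get wells per vial. Use a Y from the low end of your repeat thaws.
8. Multiply by 60 plus your testing and reserve vials, then divide by six and round up for plates.

Before release, confirm pluripotency markers and karyotype in recovered cells, since single-cell handling can select abnormal clones. Tell recipients to use the same feeders and omit bFGF, because your colony guarantee applies only under those conditions.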